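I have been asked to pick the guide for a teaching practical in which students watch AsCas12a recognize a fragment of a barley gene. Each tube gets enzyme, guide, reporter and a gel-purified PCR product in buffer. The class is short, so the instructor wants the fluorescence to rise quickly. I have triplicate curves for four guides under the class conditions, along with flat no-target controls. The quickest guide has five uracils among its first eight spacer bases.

Those uracils would worry me in total barley DNA. Abundant unrelated DNA delays guides by severalfold different amounts, even with equal numbers of decoys (a PAM plus a matching seed). Uracil-rich seeds tend to fare worst, and purine-rich, low-GC seeds best. But these tubes contain a gel-purified product, so there is essentially no unrelated DNA to search through. My curves already represent the reaction the students will run. I will subtract the controls, compare the times to half of plateau fluorescence, and order the quickest guide, uracils and all.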